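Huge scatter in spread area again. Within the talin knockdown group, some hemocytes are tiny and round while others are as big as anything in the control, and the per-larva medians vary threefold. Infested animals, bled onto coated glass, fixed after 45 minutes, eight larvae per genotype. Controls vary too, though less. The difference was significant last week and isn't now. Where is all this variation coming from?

Most likely you are pooling small plasmatocytes with large lamellocytes, in proportions that vary between larvae. In order, I would check:

1. Cell mixture. Plot each larva's areas, looking for two peaks with changing proportions. Next time, stain for Atilla/L1 and measure the types separately.
2. Uneven infestation. Use tightly staged larvae and score only those with confirmed parasitism.
3. Uneven knockdown. Hml-GAL4, for example, fades in lamellocytes, so large cells may retain talin. Check with talin staining and change drivers if so. For lamellocytes, try Tep4-GAL4, which is active in them as well as in progenitors but largely spares plasmatocytes, and confirm that talin drops.
4. Handling. If area tracks bleed order or slide, time each well separately, alternate genotypes and use one coating batch.

With eight larvae and this scatter, significance can easily flip. Compare effect sizes between weeks, then use about 15 larvae per genotype on each of three days, treating day as a block.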